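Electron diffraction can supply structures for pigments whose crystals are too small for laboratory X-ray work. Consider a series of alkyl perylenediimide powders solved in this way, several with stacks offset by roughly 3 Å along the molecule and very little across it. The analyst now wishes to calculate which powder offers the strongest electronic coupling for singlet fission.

Before shortening any substituent, check whether it overlies the adjacent π core, as these offsets encourage. Such a chain can raise or lower the coupling, by as much as about twofold, while leaving excitation energies essentially untouched. Hydrogen and methyl replacements both erase the contact and may misorder the powders, even when they agree with each other. Retain ethyl or more, preserving the crystal contacts and packing. Ethyl has had little validation, so compare its coupling with that of the complete substituent for every affected pair, and restore further carbons where needed.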